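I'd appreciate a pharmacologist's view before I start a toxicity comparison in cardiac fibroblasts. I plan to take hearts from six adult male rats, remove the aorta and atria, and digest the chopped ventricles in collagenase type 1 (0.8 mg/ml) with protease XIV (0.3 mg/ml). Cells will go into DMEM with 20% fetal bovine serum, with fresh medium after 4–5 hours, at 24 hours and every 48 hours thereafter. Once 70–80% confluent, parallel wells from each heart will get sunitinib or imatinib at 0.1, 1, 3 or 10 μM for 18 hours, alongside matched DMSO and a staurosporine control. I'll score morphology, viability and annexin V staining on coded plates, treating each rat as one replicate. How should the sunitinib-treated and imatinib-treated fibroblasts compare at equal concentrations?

If this comparison misled you despite good DMSO and staurosporine controls, I would first suspect cell identity, since endothelial and smooth muscle cells would pass both. However, your early medium change favours rapidly attaching fibroblasts, adult myocytes don't proliferate, and endothelium competes poorly in DMEM with serum. Some mural cells will persist, but they would need to be a large fraction to reverse the ranking, which is unlikely.

Those controls would also miss sunitinib's own green fluorescence, which could inflate an annexin V-FITC signal. That is plausible at the upper doses, so use a far-red conjugate or check unstained, sunitinib-treated wells. It cannot produce rounding or cell loss. Serum binding will lower both free concentrations, but is more likely to shift the curves than swap them.

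Expect sunitinib to be more toxic at equal concentrations, consistent with its broader kinase inhibition and strong lysosomal accumulation. As a rough prediction, both drugs will resemble DMSO at 0.1 μM and do little at 1 μM, with separation emerging around 3 μM. At 10 μM, sunitinib should cause clearly more vacuolation, rounding, viability loss and annexin V staining, while imatinib's effects remain milder. Include floating cells so that you don't understate the difference.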